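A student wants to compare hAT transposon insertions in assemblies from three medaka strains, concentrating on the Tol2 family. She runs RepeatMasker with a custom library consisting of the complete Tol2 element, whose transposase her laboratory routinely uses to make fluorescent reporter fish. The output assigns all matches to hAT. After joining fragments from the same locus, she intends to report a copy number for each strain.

**1. What is the usual way to obtain such counts, and where can it fail?**

One totals insertions under the superfamily name in the output. The weakness is that RepeatMasker takes this name from the library on trust. An incorrectly classified entry, a known concern with vertebrate Mutator repeats, sends all its copies into the wrong total. An unverified family therefore needs its translated consensus aligned with trusted DDE catalytic domains before its hits are counted.

**2. Does that weakness affect this student's analysis?**

It does not. Her sole entry is Tol2, a well-characterised hAT element whose working transposase she already uses. The protein evidence for its classification exists, and her library holds no other sequence that could contribute a doubtful name. Another domain alignment would add nothing.

**3. What should she do next?**

She should count the merged loci as planned, using identical thresholds for all three strains, and present them as Tol2 insertions within the hAT superfamily. She should give the query and settings so that readers can see which family was surveyed. The counts need no "unconfirmed" qualifier.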